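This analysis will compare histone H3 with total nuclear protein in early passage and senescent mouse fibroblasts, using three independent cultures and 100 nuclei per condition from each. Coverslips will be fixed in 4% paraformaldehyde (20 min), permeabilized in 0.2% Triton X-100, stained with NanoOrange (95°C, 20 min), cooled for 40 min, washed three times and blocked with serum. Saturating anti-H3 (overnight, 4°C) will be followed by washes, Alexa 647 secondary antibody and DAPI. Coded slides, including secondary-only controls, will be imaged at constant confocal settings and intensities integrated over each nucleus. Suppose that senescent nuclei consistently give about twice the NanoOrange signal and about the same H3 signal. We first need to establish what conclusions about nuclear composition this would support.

NanoOrange reports protein broadly, whereas the antibody reports accessible H3, and integrating each signal estimates amount per nucleus. Heating to 95°C could alter epitopes, but the cells are already crosslinked, the treatment resembles routine antigen retrieval, and both groups receive it, so it is unlikely to create a twofold difference. The result would therefore support senescent nuclei holding roughly twice as much protein with little change in detectable H3. H3's share of nuclear protein would be roughly halved through the accumulation of other proteins. Because senescent nuclei are usually larger, protein concentration need not have risen. We will report both signals and their ratio, treating the three cultures as replicates.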